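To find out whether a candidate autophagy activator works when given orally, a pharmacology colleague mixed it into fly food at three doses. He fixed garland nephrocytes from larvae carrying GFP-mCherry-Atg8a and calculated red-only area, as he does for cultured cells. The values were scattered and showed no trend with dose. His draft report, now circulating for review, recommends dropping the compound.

Keep the compound until you have quantified green fluorescence over the entire cell, counting a loss as increased autophagy. Red-only area is undependable in garland cells, possibly because cleaved mCherry lingers and aggregates. The reporter itself is apparently destroyed too fast to mark large vesicles, so an effective activator could look inactive in your analysis.

Using identically acquired images, outline cells at a consistent depth and subtract background from their mean GFP. Obtain one average per larva, then calculate relative GFP = larval average / mean of vehicle-fed larvae. Compare doses with larvae as the replicates. Values that drop below one would be consistent with activation, although they give no degradation rate.

The approach rests on limited genetic evidence, and other groups report mixed outcomes. Test it on your food with Tor RNAi, which should reduce GFP, and Atg5 RNAi, which should increase it. A drug might also dim cells by slowing translation, so check that plain GFP holds steady and that Atg5 knockdown restores the signal in treated animals.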